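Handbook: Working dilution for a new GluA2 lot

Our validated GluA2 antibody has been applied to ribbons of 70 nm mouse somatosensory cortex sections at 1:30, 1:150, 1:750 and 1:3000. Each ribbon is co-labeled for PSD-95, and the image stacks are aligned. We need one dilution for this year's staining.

1. Convert each channel to p = Φ((intensity − mean)/SD), using its own image statistics and the standard normal cumulative distribution Φ. This puts dim and bright stains on one scale.
2. Multiply probabilities over 0.2 × 0.2 µm and require two consecutive sections, to reject specks.
3. Combine the channels within 0.2 µm and threshold at 0.9. Inspect a small region, then fix the cutoff so ribbons remain comparable.
4. Calculate density (detected synapses/volume) and synaptic fraction (detected synapses/GluA2 puncta), because they answer different questions.
5. **Choose a dilution that preserves density.** Synaptic and nonsynaptic puncta disappear together, so over this range the fraction can stay flat while density falls two- to eightfold. Picking the highest fraction could cost you most synapses. Accept losses only for a substantial gain in fraction, and otherwise save that measure for ranking GluA2 antibodies.
6. Question densities far above 1 per µm³, which suggest nonspecific binding.

Evidence for the flat fraction is limited, so plot both measures and disregard small humps.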